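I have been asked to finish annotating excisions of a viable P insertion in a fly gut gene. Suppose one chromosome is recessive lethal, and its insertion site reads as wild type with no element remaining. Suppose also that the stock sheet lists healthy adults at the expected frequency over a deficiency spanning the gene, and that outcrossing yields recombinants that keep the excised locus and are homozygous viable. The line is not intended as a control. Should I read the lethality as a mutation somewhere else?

The usual reading is that a clean site plus lethality means a background mutation, and its weakness is that the site says nothing about unread flanks. Such a line can still be an allele. It can also carry a tiny indel 1–2 kb away, though the evidence for that comes from only one insertion. I would worry if the lethal were unmapped, and I would sequence the whole gene if it failed over a spanning deficiency while its parent survived.

Here, though, the chromosome gives healthy adults over the deficiency, so its copy of the region supports life. The lethality also separates from the locus by recombination. Together those are the proper grounds for blaming another mutation, and reading several more kilobases around this gene would not locate it.

Nobody needs this line as a key control, so I have no reason to check its flanks for that purpose either. The local read is enough to show that the element has left. I'll record an excision with an unrelated lethal and leave it out of the allele collection.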